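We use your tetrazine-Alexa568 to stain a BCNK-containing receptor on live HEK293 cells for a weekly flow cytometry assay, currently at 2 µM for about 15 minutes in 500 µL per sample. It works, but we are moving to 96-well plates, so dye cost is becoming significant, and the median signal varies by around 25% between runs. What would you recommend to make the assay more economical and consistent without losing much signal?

Cut the volume first. Staining in 50 µL at the same 2 µM uses a tenth of the dye and should preserve the signal, because the dye is still in large excess over receptor.

1. Remove free BCNK, which consumes tetrazine and matters more in small volumes. Give the cells 30 to 60 minutes in BCNK-free medium, detach gently, and wash twice.
2. Stain 100,000 to 200,000 cells per V-bottom well in PBS with 1% BSA, adding one master mix by multichannel pipette. Make it from single-use frozen DMSO aliquots.
3. Titrate once at 0.5, 1, 1.5 and 2 µM for 5, 15 and 30 minutes, alongside your current protocol. Choose the cheapest condition that separates well from background, and check viability, since cells can suffer around 2 µM. Live-cell labeling often slows after a brief burst without saturating, so less dye or time may cost little signal. This varies between systems, so let your titration decide.
4. Keep dye concentration, time and temperature fixed, since all affect the labeled fraction, then wash twice with 200 µL of cold buffer.
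5. Standardize seeding density, transfection and BCNK exposure, since expression is probably your largest source of variation. Gate on live single cells and a fixed window of any expression marker.
6. Include no-BCNK and reference wells on every plate, subtracting the first and normalizing to the second. Run calibration beads to track cytometer drift.

If variation remains high, freeze one large batch of expressing cells as a weekly reference. A stable line is worth making if the assay will run for many months.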